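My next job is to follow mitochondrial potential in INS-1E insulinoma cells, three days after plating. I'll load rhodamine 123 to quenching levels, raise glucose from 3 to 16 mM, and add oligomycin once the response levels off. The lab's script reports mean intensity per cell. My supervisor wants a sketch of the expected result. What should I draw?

Before sketching, I notice that the script adds a small informative signal to a large one presumed steady, and that the drug targets the source of the large one. If a treatment changes how light is generated, I'll mistake that for a change in the process. Indomethacin makes similar trouble in slow enzyme assays by dimming the NADPH fluorescence used to measure its inhibition.

My informative signal is cytosolic, and mitochondria outshine it at least tenfold. A 5% loss of their light could look like half the cytosolic dye being taken up. Oligomycin does dim them in insulinoma cells, so I'll draw two downward steps, labelling the glucose step as hyperpolarization and the oligomycin step as probably almost all artifact.

For the real answer, I'll image at about 0.2 µm per pixel and measure nuclear regions, checking against a maximum projection of the high-pass-filtered frames that mitochondria never intrude. I'll extract mitochondrial fluorescence as its own trace. After oligomycin, I expect that trace to sink while the nuclear one stays at its glucose plateau.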